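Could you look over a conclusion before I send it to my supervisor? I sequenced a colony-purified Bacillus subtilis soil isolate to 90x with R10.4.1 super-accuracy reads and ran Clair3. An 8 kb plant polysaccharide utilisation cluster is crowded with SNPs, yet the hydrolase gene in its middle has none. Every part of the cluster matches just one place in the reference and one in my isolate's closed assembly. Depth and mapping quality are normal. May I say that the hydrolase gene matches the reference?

Calls like yours arise when reads are placed at their best match and the caller weighs the bases stacked at each position. Real SNPs can drop out when a long, variant-dense repeat lets reads from another copy dilute that stack. Your cluster occurs once in both genomes, so no other copy can contribute reads, and Clair3 usually handles dense variation alone well.

Proceed normally. Confirm that the whole gene is covered and that no filtered calls lie within it, then report it as matching the reference. You need no second caller.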